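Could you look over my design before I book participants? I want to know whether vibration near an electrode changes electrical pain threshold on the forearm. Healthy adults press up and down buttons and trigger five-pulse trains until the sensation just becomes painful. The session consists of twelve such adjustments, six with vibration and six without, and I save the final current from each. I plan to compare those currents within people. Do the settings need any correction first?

No, you can analyze the settings as recorded. Self-adjusted thresholds cause trouble when the chosen current is later delivered by a computer, unpredictably and among painful trials, where it can hurt considerably more than it did during adjustment. Your session has no such later phase. Participants control every train in both conditions, and the setting itself is your outcome.

Give everyone the same definition of pain threshold and some practice. Start each adjustment from a low current that varies between runs, and hide the readout so that people cannot copy an earlier answer. Keep the electrode position and pulse timing fixed. Because thresholds drift, arrange the adjustments in six pairs, with vibration first in a random three of them.

For each person, subtract the mean current without vibration from the mean with it. Report the average difference and its confidence interval, using a paired t-test if the differences are reasonably normal. Describe the result as an effect on self-adjusted threshold. There is no reason to lower the target or remove pulses.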